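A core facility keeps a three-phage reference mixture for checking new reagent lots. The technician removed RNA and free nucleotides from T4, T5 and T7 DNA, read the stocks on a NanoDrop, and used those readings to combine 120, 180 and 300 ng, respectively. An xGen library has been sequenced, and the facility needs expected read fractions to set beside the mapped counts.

Reads are sampled from fragments, and at a common fragment size the number of fragments follows DNA mass. With similar recovery across genomes, each read share is therefore that genome's true mass divided by the total.

Write true mass as k × m, where m is the recorded mass and k accounts for measurement error. The share becomes k × m / Σ(k × m).

Had m come from Qubit, T4 would need a k near 3, because its glucosylated hydroxymethylcytosine seems to suppress the dye signal. The unintended extra DNA would largely survive single-stranded ligation and more than double its share here, although multiple displacement amplification would lose most of it.

These masses, however, came from the absorbance of clean stocks. No dye was involved, so k is 1 throughout and the expression reduces to m / Σm. Out of 600 ng, the facility should expect 20% T4, 30% T5 and 50% T7. T4 may come in somewhat low, since a modest library penalty can remain, but tripling its mass would correct an error nobody made.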